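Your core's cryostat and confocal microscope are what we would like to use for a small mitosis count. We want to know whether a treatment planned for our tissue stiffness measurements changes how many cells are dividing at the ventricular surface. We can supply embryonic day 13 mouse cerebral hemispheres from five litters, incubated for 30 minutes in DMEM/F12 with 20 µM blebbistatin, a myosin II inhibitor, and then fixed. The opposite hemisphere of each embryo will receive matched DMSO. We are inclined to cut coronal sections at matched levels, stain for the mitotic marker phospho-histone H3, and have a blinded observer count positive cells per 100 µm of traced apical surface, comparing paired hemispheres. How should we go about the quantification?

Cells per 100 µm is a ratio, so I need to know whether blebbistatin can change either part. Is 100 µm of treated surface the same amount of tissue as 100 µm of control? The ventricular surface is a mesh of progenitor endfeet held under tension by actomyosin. Would releasing that tension spread the endfeet, or merely change how the wall bends? Either is mechanically plausible, so the design alone cannot tell me. The answer comes from limited experimental evidence in these explants, where brief blebbistatin treatment tends to prevent curling while leaving endfoot size essentially unchanged. Spreading is a concern with microtubule drugs such as nocodazole, which let tall progenitors shorten and widen. Laboratories only partly agree about that, so a quick local check is sensible, but your thirty minutes of myosin inhibition should leave lengths comparable.

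The count itself needs a consistent rule, because phospho-histone H3 also gives speckled staining in late G2. Pairing already covers embryo age and solvent.

Go ahead as you propose. Have the blinded observer count strongly stained apical cells per 100 µm, tracing the curved surface at matched levels, and summarize the paired differences by litter. In a few of those same images, compare the length between anatomical landmarks on the two sides. I am fairly confident that no correction will be needed.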